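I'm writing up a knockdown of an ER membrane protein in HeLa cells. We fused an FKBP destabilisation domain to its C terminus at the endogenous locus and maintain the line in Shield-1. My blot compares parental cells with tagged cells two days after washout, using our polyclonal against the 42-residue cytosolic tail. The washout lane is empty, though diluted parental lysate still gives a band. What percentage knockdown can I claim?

You can't claim one yet, because you need a lane of tagged cells kept in Shield-1. A tail polyclonal may rely on the protein's free end and lose all binding once a domain is attached, however thoroughly you denature. Your lane would then be empty with no knockdown at all. This failure is known to occur, though its frequency is not known.

Run parental, Shield-1 and washout lysates in duplicate. Probe one set with your serum and the other with an antibody against a distant region. Look in the Shield-1 lane for a band about 12 kDa above the native one. If your serum shows it, carry on using it. If only the other antibody does, quantify with that and use the serum to look for untagged protein. If both fail, you have not confirmed expression.

Knockdown is then 100 × [1 − (washout / Shield-1)], from linear signals corrected for loading. Replace your parental dilutions with dilutions of Shield-1 lysate, and check for smaller fragments that survive washout.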